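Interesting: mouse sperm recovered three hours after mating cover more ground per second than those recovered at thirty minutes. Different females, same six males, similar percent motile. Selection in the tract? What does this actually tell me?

It tells you that the later population makes more progress in your chamber, but not that selection caused it. I'd consider four explanations, likeliest first if you film on uncoated glass.

1. More early sperm were stuck. Fresh ejaculated mouse sperm tend to stick to glass by their heads despite BSA, and this eases with time. They keep beating, so they count as motile while lowering mean speed.
2. The same sperm changed their swimming, through activation or early capacitation.
3. Their surroundings changed, since thinner fluid allows faster swimming. Compare both groups diluted in the same medium.
4. Slower sperm were lost or left behind, which similar percent motile doesn't exclude.

First score your videos for fixed heads with beating tails, and compare only tracks that never attach. If many stick, the rest may be unrepresentative, so repeat on agarose-coated glass, checking that it keeps thirty-minute sperm free.

Check that any remaining increase holds within males, with recovery site and female cycle stage matched. Then hold part of a thirty-minute sample in capacitating medium until three hours. If it catches up, you don't need selection to explain the result. Compare counts and free-swimming speed distributions too, because speeds beyond the early range suggest that cells changed, whereas losing only the slow end fits selection.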